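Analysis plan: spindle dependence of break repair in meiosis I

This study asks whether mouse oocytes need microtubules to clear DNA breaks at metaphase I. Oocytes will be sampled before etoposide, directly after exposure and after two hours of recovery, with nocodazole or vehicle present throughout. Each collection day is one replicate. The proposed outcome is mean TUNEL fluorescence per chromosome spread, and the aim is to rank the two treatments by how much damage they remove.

Verify the damage remaining after recovery in nocodazole by comet assay before ranking the treatments. Damage combined with spindle loss disorganises bivalents during recovery, and TUNEL can then make the impaired group look best. Restricted enzyme access is the inferred cause, and comet lysis bypasses it. Drug-only and freshly damaged samples can both behave normally despite this problem.

All six groups will therefore be divided between spreads and alkaline comets, with neutral comets added for conclusions specific to double-strand breaks. Spreads will first be scored for the fractions of cruciform bivalents and normal SMC3 and SMC4 axes. TUNEL will not be used to rank groups that differ structurally.

The fraction remaining will be calculated per assay, treatment and collection day as (recovered − undamaged)/(freshly damaged − undamaged). Better repair will require agreement from the comets. Low TUNEL with lasting tails and disorganised bivalents will be classed as under-detection.

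Supporting checks will be the chromosome-to-pole ratio of phosphorylated MDC1, whose rise nocodazole should impair, and a taxol arm, which should show less structural disruption.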